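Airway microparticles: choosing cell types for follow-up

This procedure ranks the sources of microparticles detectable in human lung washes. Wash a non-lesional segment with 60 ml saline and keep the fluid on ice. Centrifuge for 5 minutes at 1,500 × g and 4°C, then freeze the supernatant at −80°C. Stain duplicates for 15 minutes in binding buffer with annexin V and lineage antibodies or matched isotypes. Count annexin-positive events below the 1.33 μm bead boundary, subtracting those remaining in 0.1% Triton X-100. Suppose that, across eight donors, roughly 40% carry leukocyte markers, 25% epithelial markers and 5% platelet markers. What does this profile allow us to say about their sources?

I start with what gets counted: a small, detergent-soluble particle that binds annexin V. Apoptotic bodies could qualify, but the spin and size gate exclude most large ones. Small remnants still carry their parent cell's markers, so they blur how the particles formed more than where they came from.

I also wonder about surfactant, whose anionic lipids can bind annexin and dissolve in Triton. Even with no cell-shed microparticles, I could therefore see events. However, they should mostly stain like the isotypes, while antibody aggregates should survive Triton and be subtracted. Surfactant could swell the unassigned fraction and lower every percentage, but it is unlikely to create a 15-point leukocyte lead.

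Could that unassigned fraction, about 30% if markers don't overlap, hide dim epithelial particles? At least half would have to be epithelial, with no additional leukocyte particles, to erase the lead. That matters for total production, but less for a ranking of detectable particles.

I would conclude that leukocytes are the largest identified source of annexin-positive microparticles in these washes, epithelium is a substantial second, and platelets contribute little. I would follow up leukocytes and epithelial cells, without treating these shares as shedding rates per cell.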